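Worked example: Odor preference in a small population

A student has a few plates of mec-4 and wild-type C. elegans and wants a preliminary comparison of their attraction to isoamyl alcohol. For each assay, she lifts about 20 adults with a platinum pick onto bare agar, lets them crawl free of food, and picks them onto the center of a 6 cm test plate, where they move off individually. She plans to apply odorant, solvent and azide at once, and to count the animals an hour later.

The timing of a chemotaxis assay is fair when both strains can begin moving as the gradient forms. This condition fails when mec-4 animals are washed in buffer, because they then clump for about a quarter of an hour while wild type sets off. In that case, the odorant must be withheld until both have dispersed. Here the animals are transferred by pick and are separate from the outset, so the student can proceed as planned.

She places 1 µL of diluted odorant and 1 µL of solvent on opposite sides, each with 1 µL of 1 M sodium azide, and holds the plates at 18–22°C. At the end of the hour, she counts paralyzed worms in equal areas around the spots and calculates (odor − control) / (odor + control). She also records what fraction reached either spot.

Her main limitation is sampling noise. If only ten worms are trapped, one animal choosing the other side shifts the index by 0.2. She therefore needs replicate plates on several days, along with solvent-only controls, before interpreting a difference.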